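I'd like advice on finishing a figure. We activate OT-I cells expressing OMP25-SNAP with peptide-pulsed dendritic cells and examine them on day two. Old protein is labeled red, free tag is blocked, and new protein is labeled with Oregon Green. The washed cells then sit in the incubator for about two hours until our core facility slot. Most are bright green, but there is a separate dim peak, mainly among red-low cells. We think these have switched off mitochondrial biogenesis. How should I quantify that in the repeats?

The two hours in the incubator could have created your dim peak. That is long enough for mitophagy to carry freshly labeled protein into lysosomes, where it is broken down and Oregon Green can be quenched. Red-low cells are also the ones expected to clear new label fastest. Giving every tube the same wait cannot fix a difference in loss rates, and your present files cannot tell you how bright those cells started.

Book the cytometer for the moment washing ends, and repeat as follows.

1. Keep your red labeling, block and synthesis interval. Apply 5 µM SNAP-Cell Oregon Green at 37°C for 30 minutes, also treating tag-negative and freshly blocked cells.
2. Move directly into two or three cold washes, centrifuging at 4°C for five minutes each.
3. Run a portion at once, holding it on ice. If you need a CD8 stain to exclude dendritic cells, make it quick and cold. This sample supplies your biogenesis panel, although it still reflects earlier turnover.
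4. Check that it stands well above both controls, since cold washing is an unoptimized precaution. Poor separation calls for extra washes or less dye. As a last resort, use the briefest effective warm rest and verify comparable retention across subsets.
5. Without delay, divide the remaining cells between vehicle and 20 nM bafilomycin A at 37°C. Collect readings after 30, 60 and 120 minutes. Include a two-hour tube with 1 µM CCCP to demonstrate loss.
6. Gate on division number and red intensity. Calculate S(t) = green median − tag-negative median at that time, then plot S(0) and S(t)/S(0) separately.

If the dim peak is absent initially, develops with warming and is reduced by bafilomycin, describe it as clearance. Complete rescue is not required. Reduced synthesis is supported only if red-low cells already have a lower S(0).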